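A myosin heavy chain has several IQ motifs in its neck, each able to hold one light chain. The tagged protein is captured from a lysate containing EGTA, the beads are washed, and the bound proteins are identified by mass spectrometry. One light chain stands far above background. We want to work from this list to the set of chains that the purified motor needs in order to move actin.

First, repeat the pulldown in 1 mM calcium alongside 1 mM EGTA, each against an IQ-deleted control, and take calmodulin into add-back tests whatever appears. The reason follows from how the list arose.

A site with initial occupancy f and dissociation rate k retains about f·exp(−kt) after washing for time t, ignoring rebinding. A chain that stays bound for hours survives, while one that leaves in seconds vanishes. Calcium-free calmodulin can therefore fill most sites on the working motor and still be absent from the beads. Calcium may improve its retention, so keep candidates from either condition.

Purification removes chains in the same way. Coexpress the heavy chain with the enriched chain and calmodulin, and purify with free calmodulin present.

Vacant sites weaken the lever arm, so refilling them should raise speed toward a plateau. Titrate the chains into gliding assays separately and together, covering roughly 0–10 µM calmodulin, and fit

v = v0 + (vmax − v0)C/(EC50 + C).

Here C is the added concentration, v0 the unsupplemented speed, vmax the plateau, and EC50 the concentration giving half the gain. Excess enriched chain can reduce the rescue, probably by competing for calmodulin's sites. If it does, supply it only through coexpression and keep calmodulin saturating. Leave calcium out of motility buffers, since it can slow myosins.

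Speed cannot establish native composition, so four checks remain.

1. Coexpress each motif on a soluble carrier with each candidate. Stoichiometric copurification locates a tight site, while failure is inconclusive.
2. Cosediment the motor with actin and measure the ratio between light chains against purified standards of each. Avoid heavy-chain estimates calibrated with albumin.
3. Obtain the total chain number from mass, using gentle crosslinking in a glycerol gradient, then size exclusion with multiangle light scattering. The chains weigh about the same, so the ratio is also needed.
4. Confirm that recruitment in cells requires the IQ motifs.

Evidence for this pattern is narrow. A fully occupied motor that ignores add-back needs no supplement.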